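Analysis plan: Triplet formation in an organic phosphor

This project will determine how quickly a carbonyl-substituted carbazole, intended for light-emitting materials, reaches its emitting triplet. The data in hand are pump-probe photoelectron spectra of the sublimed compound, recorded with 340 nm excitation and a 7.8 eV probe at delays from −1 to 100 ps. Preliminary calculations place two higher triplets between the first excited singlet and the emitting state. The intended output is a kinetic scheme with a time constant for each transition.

Detectability will be assessed before any scheme is chosen. Simply retaining the fewest exponentials could omit a long-lived state, because ionization favors removing the excited electron while leaving the hole unchanged. A deep hole can therefore demand a cation state that the probe cannot reach.

1. We will assign dominant configurations from separate singlet and triplet calculations. Triplets lacking a low-lying singlet of the same configuration will be flagged even if every singlet is observed.

2. As the primary check, we will identify each state's correlated cation by removing the excited electron. The expected electron energy is eKE ≈ 7.8 eV − [E(correlated cation) − E(excited state)], with both terms computed at the excited state's geometry. Negative or borderline values will also trigger a flag. Absence of signal from a flagged state will place no limit on its lifetime.

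3. Flagged states will be sought at high binding energy with an extreme-ultraviolet probe, since denser timing cannot compensate for insufficient photon energy.

4. Ahead of that beam time, we will acquire broadband transient absorption in cyclohexane with 340 nm pumping and magic-angle polarization. Solvent response will be subtracted and chirp corrected. Both measurements will sample delays of a few picoseconds closely.

5. Distinct spectral regions will be fitted to sequential kinetics convolved with the instrument response. Assigning a transfer will require a decay matched by a rise, with a product band consistent with calculated excited-state absorption.

6. Time constants will be compared between techniques. If an intermediate accumulates, we will reject rapid emptying as the reason for its absence. A second solvent and gas-phase corroboration will be used to help distinguish transfer from vibrational cooling.

Every lifetime will be reported with its medium, and solution values will not fill gaps in the gas-phase scheme. The orbital argument is approximate, so it will remain provisional unless higher-energy spectra or ionization calculations support it. Should all correlated cations prove readily accessible, we will evaluate fast decay and spectral overlap instead.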